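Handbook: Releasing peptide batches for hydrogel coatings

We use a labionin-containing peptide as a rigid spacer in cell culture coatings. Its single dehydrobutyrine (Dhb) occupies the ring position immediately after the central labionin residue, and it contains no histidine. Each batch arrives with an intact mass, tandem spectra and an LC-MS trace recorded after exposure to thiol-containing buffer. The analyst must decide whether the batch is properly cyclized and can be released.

The Dhb borders labionin's quaternary carbon, a position that looks sheltered but can be strongly activated, probably by ring distortion. A release rule demanding little thiol uptake could therefore reject good batches.

1. Verify closure through the absence of a +57.02 Da iodoacetamide adduct and sparse fragmentation within the rings. Neither depends on Dhb reactivity.
2. Identify labionin by LC-MS of a derivatized hydrolysate, because intact mass cannot separate it from lanthionine plus dehydroalanine.
3. Hold 10 µM peptide at 37 °C in 20 mM Tris, pH 8.0, with 10 mM β-mercaptoethanol, alongside a linear analog with confirmed Dhb. Harsher treatment could label both and hide the difference.
4. Record the +78.01 Da peak as a fraction of adduct plus parent at one and five hours. Activated Dhb should climb from about a third to a large majority, while the analog remains almost untouched.
5. Accept a single, steadily increasing adduct when steps 1 and 2 pass, since correct material can behave this way.
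6. Set numerical limits using your own verified batch, because the expected rates are known for only one scaffold.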